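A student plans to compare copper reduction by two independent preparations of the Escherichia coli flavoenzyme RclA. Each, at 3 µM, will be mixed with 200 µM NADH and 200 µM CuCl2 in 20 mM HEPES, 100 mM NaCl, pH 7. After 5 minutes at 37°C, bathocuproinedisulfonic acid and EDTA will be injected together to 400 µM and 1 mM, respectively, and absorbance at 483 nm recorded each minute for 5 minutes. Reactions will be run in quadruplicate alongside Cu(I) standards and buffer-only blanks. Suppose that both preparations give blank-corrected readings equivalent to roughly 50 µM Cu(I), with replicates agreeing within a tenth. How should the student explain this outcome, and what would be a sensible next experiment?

Bathocuproinedisulfonate (BCS) works as a simple Cu(I) indicator in samples whose copper redox state stays fixed during measurement. This mixture does not naturally have that property, because it contains leftover NADH and roughly 150 µM Cu(II). BCS stabilises Cu(I) so strongly that it makes Cu(II) a much better oxidant, so adding it alone could generate colour without any enzyme. Buffer-only blanks would not reveal this.

However, EDTA arrives simultaneously, at five times the total copper concentration. It binds Cu(II) rapidly and very tightly at pH 7, leaving little available for BCS-assisted reduction. To explain the result, about a quarter of all the copper would have to be reduced during mixing or afterwards from the EDTA complex, which is unlikely. Continuing reduction would also appear as rising absorbance over the five readings. BCS capacity is adequate, since 50 µM Cu(I) needs only 100 µM of the 400 µM supplied.

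The method also relies on Cu(I) surviving until it is trapped. Chloride at 100 mM helps to stabilise it, but oxygen will reoxidise some, so the reading represents net accumulation and may understate turnover. It nevertheless corresponds to about 17 copper ions per enzyme, too many for a single reaction of the flavin and cysteines.

The best explanation is that both preparations catalyse NADH-dependent Cu(II) reduction, giving similar net yields under these conditions. Provided the traces are flat, the expected absorbance of roughly 0.65 in a 1 cm path can be read as Cu(I) present at quenching. Matching endpoints do not establish identical specific activities, so the sensible next experiment is to quench at several earlier times and enzyme concentrations while following NADH at 340 nm. Include no-enzyme, no-NADH and no-copper reactions to quantify the backgrounds, and ideally an anaerobic set to measure losses to oxygen.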